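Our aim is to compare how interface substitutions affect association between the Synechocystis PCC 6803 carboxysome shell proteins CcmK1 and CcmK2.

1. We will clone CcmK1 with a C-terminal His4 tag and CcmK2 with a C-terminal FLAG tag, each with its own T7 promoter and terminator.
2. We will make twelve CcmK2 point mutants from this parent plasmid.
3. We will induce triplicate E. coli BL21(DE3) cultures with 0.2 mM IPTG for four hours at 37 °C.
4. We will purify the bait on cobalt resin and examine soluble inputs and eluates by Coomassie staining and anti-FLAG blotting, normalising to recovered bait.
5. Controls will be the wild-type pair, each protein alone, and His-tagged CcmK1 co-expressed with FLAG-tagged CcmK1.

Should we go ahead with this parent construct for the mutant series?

CcmK1 and CcmK2 are very close relatives, with nearly identical surfaces where neighbouring subunits meet, so I expect them to form mixed hexamers when made in the same cell. My first question is whether separate transcripts could prevent that by letting each protein assemble with its own kind near where it is translated. That might reduce mixing, but both will be abundant in the same cytoplasm, and the arrangement is constant across the series. The tagged CcmK1 pair also shows whether subunits from two cassettes can meet.

I then wonder about the tags. The C termini extend from one face of the hexamer, so short additions there are unlikely to disrupt the contacts between subunits. His4 should bind cobalt less tightly than His6, but a hexamer can present several tags at once. Hexamers with few bait subunits may be recovered less well, which makes this a relative comparison of association, and that is all the aim requires.

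The two proteins are similar in size and could overlap on a Coomassie gel, which would matter for normalisation. However, CcmK1 has a longer tail, the single protein controls will show where each runs, and the FLAG blot identifies the prey independently. CcmK2 alone will expose any sticking to the resin. A substitution that merely lowers expression or solubility could mimic weaker association, but the soluble inputs will reveal that too.

Repeated promoters and similar coding sequences give me some pause because BL21(DE3) is capable of recombination. Still, I would expect deletions to be rare over a short expression experiment, and a substantial loss of either cassette should be apparent from the inputs, bait recovery and disagreement among triplicates.

I am fairly confident that this design will distinguish substitutions that appreciably weaken association from those that are tolerated, and the likely sources of confusion already have controls. I would go ahead with this parent construct and make the twelve mutants as planned.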